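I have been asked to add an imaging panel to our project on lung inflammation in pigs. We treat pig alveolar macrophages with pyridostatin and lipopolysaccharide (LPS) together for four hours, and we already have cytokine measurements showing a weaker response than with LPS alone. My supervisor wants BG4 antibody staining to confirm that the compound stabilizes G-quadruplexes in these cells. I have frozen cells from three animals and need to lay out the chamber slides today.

If I rush and stain only the two cytokine conditions, I could label a working compound inactive. LPS given with or before pyridostatin can erase the rise in BG4 signal even while cytokines stay suppressed. A flat result would tell me very little.

My deciding pair must therefore be pyridostatin and vehicle in cells that never receive LPS. I will keep the dose and four-hour exposure from the cytokine work, after checking viability with LPS present, since the combination can be more toxic. For each animal, I will run a separate experiment, measure BG4 intensity per nucleus, and divide the treated mean by the vehicle mean. Ratios consistently above one will support stabilization.

The evidence for this interaction comes from a single mouse macrophage line, so pig cells may differ. I can find out by giving two spare chambers to LPS alone and the combination.

My caption should claim only stabilization in unstimulated cells. That pair cannot establish that quadruplexes stay elevated during activation or cause the cytokine change.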